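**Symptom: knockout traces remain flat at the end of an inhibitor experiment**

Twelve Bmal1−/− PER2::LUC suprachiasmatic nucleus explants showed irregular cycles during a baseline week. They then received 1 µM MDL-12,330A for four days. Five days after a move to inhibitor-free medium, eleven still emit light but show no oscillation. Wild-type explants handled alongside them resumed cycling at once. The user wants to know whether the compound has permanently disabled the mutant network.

**Likely explanation:** The explants have had only one washout. Following days of MDL-12,330A or H-89, almost all Bmal1−/− explants need another before they restart. Prompt wild-type recovery does not predict mutant recovery. Residual drug or a need for a further stimulus from fresh medium might be responsible, but the cause is unknown.

**Remedy:** Wash out a second time. Place each membrane insert in a new dish holding 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, seal it, and record at 36 °C for a week or more. Do the same for wild-type and vehicle controls. Leave viability challenges and any claim of permanent suppression until afterward.

**Verification:** Correct for drift and compare successive peak intervals with each explant's pretreatment values. Mutant intervals average around 18 hours and vary by several hours. Neither brightness nor one isolated peak shows recovery. State the fraction rhythmic after each washout.

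This advice rests on limited, qualitative evidence. In your next run, transfer an extra mutant group into fresh drug at both changes to check whether handling alone restarts rhythms.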